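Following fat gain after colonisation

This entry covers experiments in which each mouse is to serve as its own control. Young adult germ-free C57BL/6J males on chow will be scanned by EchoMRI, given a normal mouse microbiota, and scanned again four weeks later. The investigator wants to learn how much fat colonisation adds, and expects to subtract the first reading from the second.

1. Do not rely on that subtraction alone. Germ-free fat readings decrease by a variable amount, reaching half, after death and caecum removal, probably because caecal contents contribute to the signal. Colonisation shrinks the caecum, so a real gain could be masked.
2. Keep age-matched mice germ-free until the endpoint. Dissection is terminal, so it needs a separate comparison group.
3. At the cull, assign one worker to weigh each animal and remove and weigh its full caecum. This hides the clearest sign of its group.
4. Assign another, blinded, to weigh interscapular brown, inguinal white and visceral white fat, cut to standard boundaries. These depots are only part of body fat, but contain no gut contents.
5. Compare grams per depot. If body size differs, try adding caecum-free mass as a covariate, since caecum makes up about a tenth of germ-free weight.
6. Scan both groups before culling and plot fat against summed depots. Higher or noisier germ-free values at equal depot weight suggest interference.
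7. Report the between-group depot differences as your primary index of the adiposity added by colonisation.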